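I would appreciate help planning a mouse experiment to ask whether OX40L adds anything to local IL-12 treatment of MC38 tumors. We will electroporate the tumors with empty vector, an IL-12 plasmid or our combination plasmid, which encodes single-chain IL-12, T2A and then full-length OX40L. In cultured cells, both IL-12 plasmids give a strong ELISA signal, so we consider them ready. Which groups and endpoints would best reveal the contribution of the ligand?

Rebuild the combination with OX40L first, and confirm surface display before treating any mice. A type II ligand placed after a secreted protein and 2A may barely reach the surface despite healthy secretion. You could end up comparing IL-12 with IL-12 and concluding that OX40L is useless.

Use OX40L with its signal anchor, no added signal peptide and no stop codon, followed by T2A and IL-12 carrying only the p40 signal peptide. Tolerate the remnant on the ligand. The precedent is limited to 4-1BBL, so compare both orders with separate plasmids at matched total DNA. At around 48 hours, stain intact cells and repeat the ELISA, advancing only a construct that supplies both products. Check it in co-culture and blot for uncleaved protein if it is weak, but do not reject it on weak co-culture activity alone.

Then randomize mice to empty vector, OX40L alone, IL-12 alone, the verified combination and the two separate plasmids. Match IL-12 output as closely as possible, and power the experiment for survival to a humane endpoint, comparing the combination with IL-12 alone.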